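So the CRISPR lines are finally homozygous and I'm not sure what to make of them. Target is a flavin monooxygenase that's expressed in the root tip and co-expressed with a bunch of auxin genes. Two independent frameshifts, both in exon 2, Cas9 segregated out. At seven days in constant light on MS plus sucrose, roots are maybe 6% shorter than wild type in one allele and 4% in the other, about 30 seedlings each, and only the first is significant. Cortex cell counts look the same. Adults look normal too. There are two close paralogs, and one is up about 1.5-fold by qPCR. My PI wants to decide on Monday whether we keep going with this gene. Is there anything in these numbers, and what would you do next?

There may be a small effect, but these numbers don't establish it. I'd ask your PI for one more month with a clear stopping rule. The alleles agree in direction, and 6% and 4% are essentially the same result, whichever passes significance. However, plate position or seed batch can produce that much, and a 1.5-fold qPCR change is weak evidence of compensation. With two close paralogs, a nearly normal single mutant is also just what you'd expect from a redundant auxin gene.

1. Before Monday, check whether the protein groups with the YUCCAs, since other flavin monooxygenases do quite different jobs, and whether the paralogs are expressed in the root tip. Confirm that both frameshifts disrupt every isoform, and reanalyze the lengths with plate as a block.

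2. Challenge the roots, because comfortable conditions, including constant light from germination, can hide a modest auxin shortage. Try 0, 0.2, 1 and 10 µM ACC for three days in darkness, looking for resistance. Also grow untreated plates vertically for three days in darkness and then four in continuous light, looking for wandering roots and degenerating meristems. This brings out strong defects in the normally mild taa1, though other mutants may respond differently, and a negative means little unless taa1 responds in your hands. In the light, try roughly 0, 0.5, 1 and 3 µM kynurenine, which inhibits auxin synthesis, looking for hypersensitivity. Use 20 to 30 seedlings per genotype over several shared plates, seed of matched age, and taa1 as a positive control if available.

3. If a difference appears, repeat it blind and try rescuing it with 1 to 10 nM IAA. Compare responses relative to each genotype's untreated control.

4. Start knocking out both paralogs in one of your alleles now, or order insertion lines to cross if the genes are unlinked. This is the decisive test of redundancy, and it takes months.

Keep going if both alleles show a clear, repeatable change under challenge. If neither does and the gene isn't a YUCCA, I'd shelve it. If it is a YUCCA with paralogs in the same cells, keep the multiple mutant as a side project even after a negative result, since strong root defects in that family can require several knockouts. I wouldn't spend more time chasing the 5% under your current conditions.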